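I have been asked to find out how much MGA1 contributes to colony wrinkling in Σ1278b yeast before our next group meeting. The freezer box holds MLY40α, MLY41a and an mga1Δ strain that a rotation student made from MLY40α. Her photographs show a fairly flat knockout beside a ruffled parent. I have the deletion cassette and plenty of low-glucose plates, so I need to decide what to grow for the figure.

Normally I would replate knockout and parent, but that cannot expose an interaction with their shared background. MLY40α carries a RIM15 nonsense allele, 1216G>T, which barely affects wrinkling alone yet greatly strengthens the weak effects of mga1Δ and tpk2Δ. Her strain is therefore a double mutant.

I will sequence RIM15 in MLY41a, confirm that it is intact, delete MGA1 there and photograph that pair. I expect a small difference at most. My comparisons must stay within one mating type, because this lineage's MATα colonies are slightly plainer even with working RIM15.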